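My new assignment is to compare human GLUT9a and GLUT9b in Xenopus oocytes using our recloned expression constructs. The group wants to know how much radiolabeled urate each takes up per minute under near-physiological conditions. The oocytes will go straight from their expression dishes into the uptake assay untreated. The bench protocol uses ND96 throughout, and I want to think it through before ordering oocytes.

GLUT9 in ND96 makes me pause, because that buffer matters when the question is insulin stimulation. In oocytes using their own receptor, GLUT9a's response is undetectable at ND96's 2 mM K⁺, although the hormone raises uptake around threefold in K⁺-free medium.

But my oocytes get no treatment. I'm measuring basal transport, so there is no insulin response to overlook. Taking K⁺ away would actually spoil this comparison, since it is unphysiological and shifts the two isoforms' resting uptake unequally. ND96 suits the question, and the usual steps apply.

1. I'll divide one batch of healthy oocytes into three groups. Two will receive equal amounts of GLUT9a or GLUT9b cRNA, and the third the same volume of water.
2. All three will spend the same two to three days in ND96 for expression, which maintains their ion gradients. I'll discard damaged cells daily.
3. I'll run a short time course in ND96, pH 7.4, at about 25°C, and choose an interval over which both isoforms' uptake is linear and clearly above background.
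4. For the comparison itself, every group will get the same labeled urate concentration in ND96 for that interval.
5. I'll stop uptake with ice-cold washes, lyse the oocytes individually and count them. Counting a known volume of the uptake solution will let me convert to picomoles.
6. I'll subtract the water-injected mean and divide by the incubation time, giving picomoles per oocyte per minute.
7. I'll repeat with oocytes from other frogs and report both rates with their spread, stating the buffer.

The isoforms normally have similar basal uptake in ND96, so a close match would be no reason to change conditions. I'll order the oocytes and follow the bench protocol as written.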